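A rehydration score is meant to show how much of a drink the body keeps. Calculated as intake minus urine, it also counts water lost in stool as kept. This flatters concentrated milk drinks, whose unabsorbed carbohydrate holds water in the bowel.

DNA yield from freshly harvested oocysts, the egg-like stage of the parasite Eimeria, misleads too. Very little may be parasite DNA, probably because host and bacterial DNA survives cleaning. Both totals are named after just one of their contributors.

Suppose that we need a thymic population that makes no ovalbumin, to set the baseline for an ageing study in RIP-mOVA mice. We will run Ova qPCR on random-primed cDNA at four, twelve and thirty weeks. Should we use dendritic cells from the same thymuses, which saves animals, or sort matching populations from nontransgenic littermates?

The first option assumes that the assay responds only to the thing of interest. When something else registers, a sample lacking the target can still read high. Here the target is Ova message, but random primers also copy antisense RNA, which yields the same PCR product. Like stool water or bacterial DNA, it would be entered under the wrong heading. An inflated baseline would then hide weak, real expression elsewhere.

Choose the littermates. RIP-mOVA gives Ova signal in several antigen-presenting subsets, including dendritic cells, possibly from antisense RNA, though real expression is not excluded. RIP-OVAhi, with the same promoter, gives signal only in mature medullary epithelial cells, so restriction must be established line by line. Survey every population against its nontransgenic counterpart. Before calling any positive an expresser, reverse transcribe separately with the reverse primer for sense RNA, the forward primer for antisense, and no primer for background.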